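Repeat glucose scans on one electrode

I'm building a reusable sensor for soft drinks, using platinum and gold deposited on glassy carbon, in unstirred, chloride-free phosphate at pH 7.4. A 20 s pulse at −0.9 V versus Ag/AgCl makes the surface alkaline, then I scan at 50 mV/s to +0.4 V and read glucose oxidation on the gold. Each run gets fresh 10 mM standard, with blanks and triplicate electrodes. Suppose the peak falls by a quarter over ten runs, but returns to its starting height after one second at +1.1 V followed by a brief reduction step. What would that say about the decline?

Start with what else could shrink the peak. Glucose depletion, or its isomerisation in the alkaline layer, shouldn't accumulate when every run gets fresh standard. Chloride leaking from your reference can inhibit gold, but it should largely desorb at −0.9 V, and you keep replacing the solution. Permanent metal loss fits poorly too, since a second of oxidation can't put metal back. Oxidation and reduction can roughen gold and mask a loss, although landing on the original height across three electrodes would be quite a coincidence.

So something removable is probably building up, and it's tempting to conclude that glucose products are fouling the gold. The difficulty is that +1.1 V cleans the platinum as well. Platinum is there to evolve hydrogen and leave hydroxide behind, but it also adsorbs glucose and breaks it into strongly bound fragments. Your sweep to +0.4 V may clear some of those without clearing them all.

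That matters because your pulse fixes the potential and the time, leaving the amount of hydroxide free to vary. Partly blocked platinum passes less current, the phosphate neutralises a larger share of the hydroxide, and the scan meets a less alkaline surface. Glucose oxidation on gold is sensitive enough to pH that perfectly clean gold could then give a smaller peak. Cleaning would restore the signal in either case, and glucose-free blanks wouldn't separate them, since both can require glucose.

I'd read the result, fairly confidently, as reversible surface deactivation, with the affected metal still unidentified. Before blaming the gold, compare the cathodic charge during the 20 s pulse on run one, run ten and the run after cleaning. If it falls and recovers with the peak, weakened alkalinisation is a likely contributor, especially if the peak also drifts positive and returns. If charge and peak position hold steady, gold fouling becomes the better explanation. You may already have those traces, and the cleaning step is useful either way.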